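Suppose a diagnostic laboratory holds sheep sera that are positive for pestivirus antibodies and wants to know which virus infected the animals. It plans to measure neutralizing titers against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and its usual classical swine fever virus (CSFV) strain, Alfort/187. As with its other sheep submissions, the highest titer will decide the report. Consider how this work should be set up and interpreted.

Add a genotype 2 CSFV strain to the very first round, for every serum.

**1. Why is the planned panel insufficient, and what should replace it?**

Alfort/187 belongs to genotype 1. Sheep infected with the Italian ovine pestivirus, a distinct relative of CSFV, typically have titers in the tens against genotype 1 and in the thousands against genotype 2. Their BDV titers generally exceed the genotype 1 titers, so the planned panel tends to name the wrong virus. This pattern is established for pregnant ewes about six weeks after experimental infection with one isolate, using subgenotype 2.3 strains, and may not carry over to older or mixed infections.

Keep the three planned viruses, add Diepholz or Catalonia01, and include the ovine virus if it is available. Live CSFV must be handled in an authorized laboratory. Saving the extra strains for sera with high Alfort/187 titers would pass over exactly the sheep being sought.

**2. How should the titers be read and followed up?**

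Take every titration to its endpoint and keep the two genotypes separate. Suspect a CSFV-related infection if the genotype 2 or ovine virus titer is well above those for BDV and BVDV. This does not reliably tell the ovine virus from CSFV, because genotype 2 titers can equal or surpass those against the infecting virus. Ovine pestivirus infection also gives positive results in a CSFV E2 antibody ELISA and, in placentas and fetal tissues, a CSFV RT-qPCR. Test those tissues with an RT-qPCR specific for the ovine virus, and send CSFV-like findings to the veterinary authority for exclusion of CSFV.

**3. How can the laboratory check its previous BDV reports?**

Titrate several of those sera against genotype 2 CSFV and BDV at matched virus doses. Include serum from a sequence-confirmed BDV infection, since these genotype 2 strains might just be easier for any pestivirus antiserum to neutralize. If the stored sera clearly favor genotype 2 and the control does not, suspect mistyping and reopen those cases.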